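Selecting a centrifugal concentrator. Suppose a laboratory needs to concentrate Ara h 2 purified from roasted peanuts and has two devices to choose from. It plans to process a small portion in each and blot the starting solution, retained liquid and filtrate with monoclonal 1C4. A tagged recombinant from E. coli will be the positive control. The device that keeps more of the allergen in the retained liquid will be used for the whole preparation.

A blot can track recovery only if the antibody detects the protein being recovered. For this material, that requires reduction. On a non-reducing blot, 1C4 gives no detectable signal with the roasted-peanut protein while still detecting the recombinant. Empty sample lanes beside a good control could then be blamed on the devices or the starting stock, even if recovery were excellent.

Take an analytical aliquot of each solution and add one volume of 4× buffer to three volumes of sample. A suitable buffer contains 200 mM Tris, 300 mM dithiothreitol (DTT), 4% SDS, 40% glycerol and bromophenol blue. Heat at 95 °C for 10 minutes. DTT is the decisive ingredient, since heat and SDS alone do not restore the signal.

Load 2 µg of starting protein, and adjust the other loads for volume changes so that each represents the same share of the input. Transfer to nitrocellulose, probe with 1C4 at 1:1,000 and develop by colorimetric alkaline phosphatase detection. Compare the bands near 16–18 kDa, and select the device that retains more.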